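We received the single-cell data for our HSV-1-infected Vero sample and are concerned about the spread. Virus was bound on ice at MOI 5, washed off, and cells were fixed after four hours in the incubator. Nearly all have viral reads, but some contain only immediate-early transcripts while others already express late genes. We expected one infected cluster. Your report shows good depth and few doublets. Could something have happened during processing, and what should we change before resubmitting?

This looks like normal HSV-1 biology, and I wouldn't resubmit on that basis. Cold binding synchronises entry, but cells still start transcribing hours apart, probably reflecting genome dose, cell state and events inside the nucleus, so some reach late expression by four hours.

Good depth and few doublets make a processing fault unlikely. The remaining check is ambient viral RNA: late transcripts should clearly exceed the empty-droplet background and accompany early transcripts in the same cells.

I'd order the existing cells by viral read fraction and gene class, treating them as a progression, and check that filtering hasn't removed cells with strong host shutoff. If you need a tighter population, bind cold at about MOI 20, then shift rapidly to 39°C and hold it there. This can narrow onset but may not tighten late expression, so pilot it against 37°C with ICP4 and gC staining. Include a 39°C mock, since heat alters host transcription. You can also harvest at one to two hours, or add PAA at about 300 µg/ml to suppress true late expression. Some spread will remain.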